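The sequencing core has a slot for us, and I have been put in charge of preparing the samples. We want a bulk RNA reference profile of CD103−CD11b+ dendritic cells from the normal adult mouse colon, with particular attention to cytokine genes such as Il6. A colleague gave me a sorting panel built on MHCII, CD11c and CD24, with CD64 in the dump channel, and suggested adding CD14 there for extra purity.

Bulk RNA averages whatever lands in the tube, so I need to think about who lives in this gate. Nearly a third of it carries CD14. Some of those cells are CD26− macrophages with abundant Il6, and being negative for CD64, F4/80, CD88 and CX3CR1, they survive the customary exclusions. I could easily credit their transcripts to dendritic cells. My colleague's suggestion would clear them out, but it would also erase the CD14+CD26+ dendritic subset from our reference.

The answer is to read CD14 on a separate detector and pair it with CD26. After dumping lineage, Ly6C, CD64 and CD88, I'll take CD45+MHCII+CD11c+CD24+ cells, narrow to CD103−CD11b+, and display the pair. I'll make one library from CD14−CD26+ cells and another from CD14+CD26+ cells, which between them cover the dendritic cells. A third, from CD14+CD26− cells, will show what the macrophages contribute.

Every replicate must cover the same stretch of colon, since these subsets vary along its length. Their lineage assignments are still provisional, so I'll also inspect sorted cells for dendritic versus vacuolated morphology.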